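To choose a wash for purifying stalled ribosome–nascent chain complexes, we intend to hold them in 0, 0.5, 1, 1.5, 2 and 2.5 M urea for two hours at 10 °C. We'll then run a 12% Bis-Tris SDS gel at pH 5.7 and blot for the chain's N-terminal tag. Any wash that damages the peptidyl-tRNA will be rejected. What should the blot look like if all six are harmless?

Many people would fear hydrolysis of the peptidyl-tRNA bond during electrophoresis, but your acidic gel preserves it.

The less obvious point is that you will judge integrity from the migration of a hybrid molecule that has been through six different buffers. Denaturing such a molecule does not guarantee that those differences are erased, so it can travel further without having lost anything.

Here the hybrid is your chain plus its tRNA. If you demand a straight row, a lower band will look like a clipped or released product, and you may reject a perfectly good wash.

Even with harmless washes, be ready for a row that sags. Intact peptidyl-tRNA can run faster after intermediate urea concentrations. This has been established for only one protein and remains unexplained, so I can't tell you which lanes will dip, how far, or whether the last will recover. Treat a portion of each incubated sample with RNase A and run it next to the remainder. You should see the digests level at the free-chain position, with the undigested bands above them. That pattern marks the sag as a tRNA-dependent shift, which is no evidence of cleavage or unfolding. Judge release by how much signal appears at the free-chain position in the undigested lanes.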